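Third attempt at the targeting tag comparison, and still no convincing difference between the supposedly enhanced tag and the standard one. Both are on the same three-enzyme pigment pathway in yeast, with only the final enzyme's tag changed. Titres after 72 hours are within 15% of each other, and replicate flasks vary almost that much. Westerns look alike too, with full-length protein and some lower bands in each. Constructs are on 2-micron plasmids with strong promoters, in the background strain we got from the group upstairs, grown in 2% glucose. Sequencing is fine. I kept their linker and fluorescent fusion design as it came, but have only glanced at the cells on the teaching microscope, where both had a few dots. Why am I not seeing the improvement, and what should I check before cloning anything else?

My best bet is that the tag isn't limiting titre. Assuming these are peroxisomal tags, check in this order:

1. Confirm the tag is at the extreme C terminus, since a fluorescent protein after a PTS1 blocks import.
2. Image both strains properly with a peroxisomal marker and an untagged control. Dots could be aggregates, and total westerns don't show location.
3. Look for cytosolic signal. Strong 2-micron expression can saturate import, especially in glucose, which represses peroxisome proliferation. Compare log phase with 72 hours.
4. Check the strain's genotype, particularly PEX5, and test import with a known reporter.

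If both import well, feed the final enzyme's substrate, if permeable. Higher titre suggests an upstream bottleneck. If both import poorly, try weaker, integrated expression. Use four to six independent transformants, since plasmid variation could hide 15%.

To rank import speed later, let cytosolic TEV protease race to cut RFP off a tagged reporter, then image the fraction of RFP in peroxisomes, weighting brightness by volume. Blots can hide differences, probably because protease rides in and keeps cutting.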